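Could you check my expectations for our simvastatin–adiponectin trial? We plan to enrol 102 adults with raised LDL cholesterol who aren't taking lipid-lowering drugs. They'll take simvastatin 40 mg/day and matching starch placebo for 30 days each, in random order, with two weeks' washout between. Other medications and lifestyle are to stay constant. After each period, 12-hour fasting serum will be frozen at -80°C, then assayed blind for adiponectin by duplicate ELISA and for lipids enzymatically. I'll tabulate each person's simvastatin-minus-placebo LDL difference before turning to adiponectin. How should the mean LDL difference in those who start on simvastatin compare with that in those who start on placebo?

If the two sequences gave misleadingly different LDL effects despite sound assays and blinding, the first step to suspect would be the washout. Residual LDL lowering would depress the placebo value in those starting on simvastatin and shrink their difference. However, simvastatin and its active acid clear within a day or two, and LDL largely returns to baseline over two to four weeks. Because blood is drawn at the end of each period, that placebo sample comes about 44 days after the last active dose. Carryover should be negligible by then, and 30 days of treatment is enough for essentially the full response.

A second possibility is drift between periods, from diet, season or declining adherence. A general LDL shift enters the two sequences with opposite signs, so a drift of 0.1 mmol/L would separate their means by 0.2 mmol/L. With stable lifestyle and samples only about six weeks apart, any such shift should be small beside the drug effect. Regression from a high screening value contributes little, since that value is not part of the subtraction.

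The two groups should therefore show essentially the same mean simvastatin-minus-placebo difference. A rough expectation is a reduction of 35–40%, or about 1.5–1.7 mmol/L if placebo LDL is 4.2 mmol/L. Assuming a standard deviation of roughly 0.6 mmol/L for individual differences and 51 people per sequence, the means could differ by up to about 0.25 mmol/L through chance alone, with no systematic order effect expected.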